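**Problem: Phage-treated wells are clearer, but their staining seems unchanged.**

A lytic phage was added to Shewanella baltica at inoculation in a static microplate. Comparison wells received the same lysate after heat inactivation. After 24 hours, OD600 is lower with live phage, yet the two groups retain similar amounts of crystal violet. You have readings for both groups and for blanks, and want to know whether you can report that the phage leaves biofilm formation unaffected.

A lysate that has lost its infectivity can still increase biofilm. Matching signals could therefore mean that neither addition did anything, or that both stimulated attachment. Your two groups cannot distinguish these possibilities.

**Remedy:** Repeat the assay with plain-medium wells, and use those as the denominator.

1. Dispense 200 µL of culture at an OD600 of 0.15 per well, and include cell-free blanks.
2. Add 10 µL of live stock containing about 10^6 PFU (P), 10 µL of identically diluted heated stock (H), or 10 µL of plain medium (U).
3. Set up all three groups for additions at 0, 3, and 6 hours, because stimulation may fade with later dosing.
4. At 24 hours, read OD600 and stain.
5. From blank-corrected means within each independent experiment, compute 100 × (P − U) / U. This answers your question.
6. Report 100 × (H − U) / U separately as the effect of heated stock.
7. Inspect H/U. A heated baseline divides your fold change by this factor, so a value above one masks stimulation and makes any reduction look larger.

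**Interpretation:** If P and H both exceed U, both preparations promote biofilm. If all three agree, your original reading holds. Either outcome is possible, since stimulation by heated stock rests on limited evidence and findings vary between labs. Step 7 settles it for your strain.

Do not subtract the heated-stock increase from the live result. Its cause is unknown, and live stock may not share it. P versus H tells you only whether heating changes what the stock does.

**If staining rises while OD600 falls:** Infection may be working. Look under the microscope for dead cells and extracellular DNA, which may aid attachment. Add purified phage or phage-free lysate if you need to distinguish particles from debris.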